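Can waiting longer leave you with less to measure?

Infectious Anaplasma bacteria are counted by the compartments they form in cultured cells. These start emptying within a day, so a next-day count comes out low unless a drug has halted their release.

In pooled stem-cell screens, potent differentiation factors act within a day. The responding cells then grow slowly and die while their neighbours multiply, so a late harvest loses strong hits. In both cases, later events remove the evidence of earlier ones.

Exercise.

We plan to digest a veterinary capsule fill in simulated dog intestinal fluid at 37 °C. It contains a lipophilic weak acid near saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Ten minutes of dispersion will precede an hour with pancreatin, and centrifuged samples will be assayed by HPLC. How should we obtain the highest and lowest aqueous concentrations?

Solution. We want extremes from a process that has a trigger and then keeps running, and any extreme that reverses will be missing from a final sample. Pancreatin is the trigger, like infection or induction. Drug returning to the aqueous phase would erase the evidence, as emptying compartments and dying cells do, making the minimum look too high.

The direction comes from knowledge of these formulations. In standard fasted medium they can be highest during dispersion, because fine droplets stay in the supernatant. They can be lowest in the first minutes of digestion, when drug enters a dense oil and precipitate before partly returning.

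In dog fluid this is only a suspicion, so pilot samples during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Inhibit lipase in each immediately, and spin all identically. Then take the high sample just before adding enzyme, and the low one at the pilot's minimum, provisionally 5 minutes afterwards.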